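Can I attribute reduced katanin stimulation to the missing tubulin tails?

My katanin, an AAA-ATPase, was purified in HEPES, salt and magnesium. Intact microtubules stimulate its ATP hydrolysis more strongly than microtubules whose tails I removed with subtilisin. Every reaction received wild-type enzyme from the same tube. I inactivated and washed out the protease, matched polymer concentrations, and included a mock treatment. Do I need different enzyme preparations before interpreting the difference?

Go ahead and conclude that removing the tails reduces stimulation under your conditions.

Purification history becomes a concern when you compare separately purified ATPase variants. They can respond unequally to missing nucleotide, even after brief ATP exposure, which justifies preparing each with and without ADP. Your reactions all drew on one tube of wild type, so the enzyme's history cannot differ between them.

Report the basal rate, both stimulated rates and their ratios to basal, with your usual replicates. This comparison needs no additional purification condition.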